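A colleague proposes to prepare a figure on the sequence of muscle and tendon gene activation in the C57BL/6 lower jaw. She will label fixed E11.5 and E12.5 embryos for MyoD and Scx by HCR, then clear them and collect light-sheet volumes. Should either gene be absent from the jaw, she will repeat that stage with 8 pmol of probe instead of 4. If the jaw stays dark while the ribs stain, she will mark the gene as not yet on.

Low Scx is present in E11.5 mouse facial mesenchyme and visible on fresh-frozen sections, even though the jaw of a fixed whole mount looks empty. It still looks empty with 8 pmol of probe and clearly labeled ribs. Both of her safeguards can therefore be satisfied while early expression goes unseen, and the figure would put MyoD first without adequate support.

The essential revision is to examine E11.5 on sections. She should embed embryos unfixed in OCT, freeze and cut them, hybridize for both genes on the slide, and collect confocal images with no clearing step. Faint signal should count only if it is stronger than a no-probe slide under the same settings, and it must lie in the lower jaw to date that structure.

If both genes are there, the figure should say “at or before E11.5” for each and name the method. She should keep the volumes for showing anatomy, drop the extra-probe repeat, and use those resources to section younger embryos before drawing a sequence.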